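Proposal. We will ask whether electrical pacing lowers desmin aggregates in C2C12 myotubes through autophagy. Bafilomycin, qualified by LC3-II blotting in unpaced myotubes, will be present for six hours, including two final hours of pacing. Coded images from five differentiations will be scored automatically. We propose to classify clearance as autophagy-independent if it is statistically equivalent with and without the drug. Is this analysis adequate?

Review. Scoring bias is not a concern, since the images are coded and measured automatically.

However, the rule assumes that a tool qualified at rest works equally well during treatment. If a treatment undoes an inhibitor's action, the inhibited and uninhibited groups become alike, whichever pathway is responsible. Should pacing do this to bafilomycin, your equivalence test could confidently exclude autophagy in error.

Limited evidence from SH-SY5Y cells shows that stimulation can remove most of the LC3-II build-up caused by bafilomycin. The reason is unknown and myotubes may differ, so please make the classification conditional on a check under pacing. In each differentiation, collect vehicle and drug wells, both paced and unpaced, as pacing ends. Confirm that the drug raises normalized LC3-II in unpaced wells, then express the paced increase as a fraction of that. If the fraction falls clearly short of one, report the block as unverified and leave the route of clearance open.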